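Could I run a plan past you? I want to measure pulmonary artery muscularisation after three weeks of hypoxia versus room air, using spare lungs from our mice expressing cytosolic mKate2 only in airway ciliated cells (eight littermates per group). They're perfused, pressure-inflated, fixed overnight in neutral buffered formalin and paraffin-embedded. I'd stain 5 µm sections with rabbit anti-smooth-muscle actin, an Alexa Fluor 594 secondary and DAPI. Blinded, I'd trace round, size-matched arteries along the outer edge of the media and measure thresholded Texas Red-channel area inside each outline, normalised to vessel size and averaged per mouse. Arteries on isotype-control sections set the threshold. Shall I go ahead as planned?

The first thing to consider is the reporter, since mKate2 and Alexa Fluor 594 both appear through a Texas Red filter. Overnight formalin followed by alcohols, clearing and hot wax usually destroys much of a fluorescent protein's signal, although I wouldn't rely on complete loss. What settles it is location. Your mKate2 is confined to ciliated airway epithelium, and you measure only within the outer edge of the arterial media. Any surviving fluorescence lies outside your outlines, and a 5 µm section gives little out-of-focus haze to carry it across. The same tracing excludes neighbouring airway smooth muscle, which will stain strongly for actin.

Autofluorescence matters more in principle, because elastic laminae and red cells do lie inside the outline, and hypoxic mice will have a raised haematocrit. However, perfusion removes most of the blood, elastin is dimmer in red than in green, and smooth muscle actin is an abundant target. Your threshold also comes from arteries on isotype sections, so it already reflects those background sources in the right structure.

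Geometry could mimic remodelling if vessels were collapsed, obliquely cut or drawn from different size classes. Pressure inflation, round profiles, size matching and normalisation address that about as well as routine morphometry can. Residual constriction may contribute a little to apparent wall thickness, but three weeks of hypoxia normally produces real medial thickening and extension of muscle into small arteries, both of which increase the area you are measuring.

Finally, vessels from one lung are not independent, and choosing them invites bias. You have dealt with both by working blind and averaging per mouse. Eight littermates per group is reasonable for a response of this size, and because both groups carry the reporter, it cannot create a genotype difference between them.

Yes, go ahead as planned. I am confident that these spare lungs suit the question, and I see no reason to change the fluorophore or add controls.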